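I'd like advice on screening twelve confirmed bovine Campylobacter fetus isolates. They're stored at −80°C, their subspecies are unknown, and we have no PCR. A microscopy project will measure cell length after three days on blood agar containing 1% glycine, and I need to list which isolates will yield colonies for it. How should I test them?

Sorting at one fixed boundary can misclassify real cases just beyond it, much as approximate catalogue coordinates exclude informative DNA methylation sites lying next door. That requires the boundary to be standing in for some other property. In subtyping it does: growth at 1% is taken to mean subsp. fetus, although venerealis can tolerate 1.1%, and only growth above that supports the name.

Your list, however, concerns growth at 1% itself. A tolerant venerealis may well appear on it, and would belong there. Use the ordinary test: inoculate McFarland 1 suspensions onto duplicate plates of the project's agar, with and without 1% glycine, incubate microaerobically at 37°C for three days, and list the clear growers.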